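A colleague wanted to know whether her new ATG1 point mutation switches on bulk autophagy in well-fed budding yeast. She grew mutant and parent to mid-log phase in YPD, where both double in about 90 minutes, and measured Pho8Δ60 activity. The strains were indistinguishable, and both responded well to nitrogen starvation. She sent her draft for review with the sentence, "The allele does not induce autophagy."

That sentence should say "inconclusive" for now. Activated Pho8Δ60 must accumulate to be seen, and division keeps diluting it. At steady state, signal above background is roughly flux × doubling time / ln 2, so her cells retain only about two hours of flux. Equal growth rates do not help, because the difference between strains shrinks while background remains. Her starvation control escaped dilution altogether.

She should repeat the assay with division stopped. Split at least three log-phase cultures per strain at OD600 0.3, preferably in synthetic medium. Give one portion fresh hydroxyurea at 200 mM, keep one dividing, and starve one of nitrogen for four hours. Measure protein-normalized activity in the fed portions at zero, four and eight hours, recording OD throughout.

A rising mutant beside a flat parent indicates induction, whereas a rising parent means drug stress confounds the test. She should also confirm that TORC1 stays active by blotting for phosphorylated Sch9. This approach rests on one hyperactive Atg13 allele, but a negative after arrest would support her sentence much better.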